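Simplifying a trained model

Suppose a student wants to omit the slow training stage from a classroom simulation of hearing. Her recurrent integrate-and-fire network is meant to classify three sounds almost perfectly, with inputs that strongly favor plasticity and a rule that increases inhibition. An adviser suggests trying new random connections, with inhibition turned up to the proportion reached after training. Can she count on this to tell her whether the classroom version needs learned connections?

Yes. In such simulations, this network recovers nearly all the gain. Without it, she could be misled by freezing and shuffling, which can reduce decoding to chance even when learned connections are dispensable.

She should compute g, inhibitory divided by excitatory strength, using mean weighted peak conductance × decay time × |rest − reversal|. She then redraws initial weights, scales inhibition by final g/initial g, and disables plasticity. Initial, trained and rescaled networks receive identical sounds and fresh readouts, scored on held-out responses across seeds. If the rescaled network recovers most of the gain, she should use it in class.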